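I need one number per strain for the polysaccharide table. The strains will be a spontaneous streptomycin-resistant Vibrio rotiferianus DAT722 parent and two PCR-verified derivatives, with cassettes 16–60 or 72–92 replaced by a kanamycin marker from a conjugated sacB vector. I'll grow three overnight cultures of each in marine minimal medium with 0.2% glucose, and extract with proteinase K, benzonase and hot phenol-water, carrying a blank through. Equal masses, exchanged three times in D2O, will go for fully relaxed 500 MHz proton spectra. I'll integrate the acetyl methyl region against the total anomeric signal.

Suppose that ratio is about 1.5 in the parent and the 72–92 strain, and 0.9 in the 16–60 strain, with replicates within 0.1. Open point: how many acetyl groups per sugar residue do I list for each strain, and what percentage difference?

Your conversion rests on each acetyl group contributing three methyl protons and each aldose residue contributing one anomeric proton. With fully relaxed spectra, the areas track those proton counts, so you divide the ratio by three. Differences in extraction yield or weighed mass cancel within each spectrum.

The denominator deserves a look, because residual water falls near the beta-anomeric signals and sugars such as Kdo have no anomeric proton. However, turning 1.5 into 0.9 would require about two-thirds more anomeric area per acetyl group, consistently in one strain. Residual water is unlikely to do that after three D2O exchanges with replicates agreeing within 0.1, and a minor Kdo content would only slightly shift the absolute values.

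A secondary mutation acquired during construction could also alter the polysaccharide. It would have to hit one of the relatively few relevant genes during a short construction, which is less likely than an effect of removing 45 cassettes. All three strains share the streptomycin-resistant background, and the unchanged 72–92 strain argues against a general effect of the marker or procedure. Even if such a mutation were present, it would change the explanation rather than the value measured for that strain.

List 0.50 acetyl groups per sugar residue for the parent, 0.50 for the 72–92 strain and 0.30 for the 16–60 strain, with replicate agreement of about 0.03. The 16–60 strain is 40% lower than the parent, while the 72–92 strain shows no detectable difference. Footnote these as total N- plus O-acetyl groups per anomeric proton, averaged over the extracted polysaccharide.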